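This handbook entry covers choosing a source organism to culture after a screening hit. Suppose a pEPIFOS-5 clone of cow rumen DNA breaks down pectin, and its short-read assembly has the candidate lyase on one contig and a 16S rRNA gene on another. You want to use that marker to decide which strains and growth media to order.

1. Hold the order. Such clones can carry two inserts between two full vector copies in one circle, even when the contigs total just over 30 kb. The marker could send you after the wrong organism.
2. Obtain long reads and assemble the circle without removing vector. This is the deciding step, because reads running from one insert through a complete backbone into the other reveal a separation that short reads cannot span.
3. Verify the assembly with a digest that cuts the inserts but leaves the vector intact. Cuts within vector can give matching patterns for a double circle and two separate fosmids.
4. If backbone separates the contigs, classify each on its own and subclone to find the active one. Sharing a circle says nothing about sharing a genome.
5. Choose strains from the 16S gene if reads or a sequenced PCR product join it to the lyase contig with no vector between. Otherwise, base the order on the active insert's own sequence.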